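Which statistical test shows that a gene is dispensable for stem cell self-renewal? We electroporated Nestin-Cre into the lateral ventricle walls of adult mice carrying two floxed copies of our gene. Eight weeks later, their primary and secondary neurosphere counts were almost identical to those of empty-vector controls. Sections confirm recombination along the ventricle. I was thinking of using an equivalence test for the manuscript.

No test can support that conclusion here, because your spheres almost certainly retain the gene. Adult ventricular electroporation chiefly hits ependymal-layer cells and bypasses sphere founders, even with Nestin-Cre and your long wait. You would expect unchanged counts whether or not the gene matters. The evidence covers only one protocol, so check by genotyping your full-sized spheres. Then repeat the deletion using tamoxifen in floxed mice carrying GFAP-CreERT2 and a reporter. Verify gene loss, and compare labeled sphere formation and passaging against induced controls with unfloxed alleles.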